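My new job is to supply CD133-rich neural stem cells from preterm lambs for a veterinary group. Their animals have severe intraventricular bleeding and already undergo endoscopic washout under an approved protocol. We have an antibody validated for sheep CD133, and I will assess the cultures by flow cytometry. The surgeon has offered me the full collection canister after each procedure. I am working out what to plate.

The canister is the obvious choice because it holds everything, but most of it will be irrigation fluid. In human preterm infants, cultures grown from that fluid are much poorer in CD133-positive cells than cultures from the bloody cerebrospinal fluid that comes out first. The share can be less than half as large at passage 3, so I cannot count on the medium to even things out. Perhaps shed cells gather in the standing fluid and leave with the opening draw, though that explanation is untested.

I will therefore ask for a syringe on the outflow port, filled gently before the irrigation line is opened. That sample stays by itself through a 10-minute spin at 370 × g and plating on Matrigel in neural stem cell medium. Nothing from the canister goes into it.

The human evidence is limited, and I do not know whether it carries over to lambs. For my first animals, I will grow the canister contents separately and compare CD133 percentages within each lamb at passage 3.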